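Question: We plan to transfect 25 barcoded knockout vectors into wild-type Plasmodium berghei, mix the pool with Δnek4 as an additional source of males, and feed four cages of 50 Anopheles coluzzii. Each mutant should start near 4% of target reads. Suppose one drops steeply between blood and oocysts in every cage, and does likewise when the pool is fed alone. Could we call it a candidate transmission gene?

Best answer: Chance loss in the midgut is the usual fear, but a repeated drop from 4% across cages that size makes it unlikely.

Your design resembles screens in which every mutant also carries a mutation meant only to abolish male fertility. A shared alteration like that can disturb other processes and muddle each target's apparent effect. With Δmap2, the background barcode goes from a stable 50% in blood to a lower, erratic share in oocysts and sporozoites, possibly through impaired sporozoite development. Those screens should use Δhap2 and monitor the share.

The problem requires a background mutation, though, and your recipients are wild type. Feeding the pool alone removes Δnek4 as an explanation too. You have no female-only donor to validate, so call it a candidate and confirm it with a clonal knockout as usual.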